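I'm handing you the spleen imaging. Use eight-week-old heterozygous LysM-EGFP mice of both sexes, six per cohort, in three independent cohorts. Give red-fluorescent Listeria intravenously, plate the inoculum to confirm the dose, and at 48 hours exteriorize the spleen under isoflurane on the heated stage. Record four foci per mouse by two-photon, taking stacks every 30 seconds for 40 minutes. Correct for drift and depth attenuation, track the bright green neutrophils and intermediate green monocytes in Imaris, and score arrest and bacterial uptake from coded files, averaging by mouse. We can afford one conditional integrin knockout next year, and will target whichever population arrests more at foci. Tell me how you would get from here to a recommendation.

Imagine we knock out the integrin next year and discover that we chose the wrong lineage, despite correct doses and clean movies. Drift could have distorted arrest, but we correct for it. Anaesthesia and exteriorization could slow cells, but both populations share the same warmed field. Thirty-second stacks should be adequate, since a fast neutrophil moves roughly one cell diameter in that time. Limited penetration favours shallow foci, which narrows our claim without undoing the comparison there.

The step none of this tests is naming cells by their brightness. LysM-EGFP reports lysozyme promoter activity, and the separation between bright neutrophils and dimmer monocytes is most dependable in resting animals. After 48 hours of Listeria, monocytes are activated and differentiating and may brighten, while immature or dying neutrophils may be dimmer. Some macrophages are green too. Depth correction fixes an optical loss, but cannot separate populations whose expression overlaps.

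That error could track the very thing we are scoring. If monocytes brighten as they settle and take up bacteria, we would count arrested monocytes as arrested neutrophils. Packed, stationary cells can also merge into one bright object. Either could reverse the ranking, and coded files and three cohorts would reproduce the mistake. Flow cytometry of whole spleen would offer limited reassurance, because cells within foci could be swamped by those outside.

I would make one addition, checking identity within foci in the first cohort. We fix each spleen straight after imaging, preserving EGFP, stain sections for Ly6G, Ly6C and F4/80, and test whether brightness predicts lineage. If it does, we continue as planned. If it doesn't, the comparison must come from movies with an independent lineage label in a colour distinct from the bacteria. We then recommend whichever verified population consistently arrests more within mice, or neither if they are indistinguishable. I am fairly sure misclassification is a serious risk, though unsure it would flip the answer.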